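Anyone selecting self-cleaving DNA would assume that a strand running at the shorter product's position has been cut. Yet salt carried into the loading buffer lets some intact guanine-rich strands fold, probably into quadruplexes, and travel just as fast. Inactive sequences are then collected as catalysts. Distance travelled is one property, and different molecules can share it.

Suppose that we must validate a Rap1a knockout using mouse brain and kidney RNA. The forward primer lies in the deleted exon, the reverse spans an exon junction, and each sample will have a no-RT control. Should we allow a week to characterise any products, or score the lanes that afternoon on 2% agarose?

The afternoon plan also rests identity on migration, so any molecule arriving at the expected place will take the expected name. Here the impostors come from retrocopies, spliced mRNAs written back into the genome. Mouse Rap1a happens to have two, and their products could lead us to discard a sound line. Unlike folded strands, they really are the expected length, so heating cannot expose them.

Allow the week. Transcribed retrocopies retain both primer sites, junction included, and give a true knockout a full-sized band while its no-RT control stays blank. First search the genome for intronless matches to the mRNA and list their differences from the parent. Then clone the knockout products and sequence several clones, since one band can hold both copies. Parental sequence indicates contamination, misgenotyping or incomplete deletion. Variants matching the retrocopy loci are compatible with a true null.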